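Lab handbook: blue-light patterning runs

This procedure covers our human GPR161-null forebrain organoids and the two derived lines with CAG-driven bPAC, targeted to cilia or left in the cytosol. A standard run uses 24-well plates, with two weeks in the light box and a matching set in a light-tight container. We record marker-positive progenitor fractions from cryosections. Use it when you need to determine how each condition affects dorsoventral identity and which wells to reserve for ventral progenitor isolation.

1. List both illuminated bPAC lines as dorsalising treatments. This matters most. Although other systems suggest that only ciliary cAMP inhibits Hedgehog, prolonged elevation from either compartment suppresses ventralisation here. Calling the cytosolic line a negative control overestimates its ventral yield.

2. Reserve parental wells for isolation. They should be the most ventral, with or without light. Expect dark bPAC(F198Y) cultures to be similar or somewhat lower, and both lit bPAC lines to be lowest.

3. Run a pilot with continuous 500 nM forskolin. Rescue by global cAMP elevation warns you that cytosolic bPAC is likely to rescue too.

4. Use the F198Y variant and work under 660 nm light. Wild-type bPAC is active enough in darkness to restore some dorsal fate. Compare each dark line with its parent to detect leak.

5. Set the box to 470 nm, with 100 ms pulses every two minutes. Pulses of 500 ms can reduce viability. Illuminate parental wells as well, to reveal effects of light alone.

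6. Stain siblings before harvesting. Score PAX6 independently of NKX2.1 and NKX2.2, since they need not move in opposite directions. Include FOXA2 and GSX2 to identify the region. FOXA2 without increased GSX2 suggests hypothalamus-like tissue even under a telencephalic protocol, whereas GSX2 points towards ganglionic eminence.

7. Calculate dark minus lit ventral fraction for each construct. Compare the two changes as a construct-by-light interaction with a confidence interval. Rescue by the ciliary enzyme shows that it is sufficient, but does not show that location matters.

8. To look for specificity, lower light or expression and measure ciliary and cytosolic cAMP. Weaker or briefer stimulation may separate the constructs. Keep treating the cytosolic line as active until you demonstrate otherwise at your settings.

9. Record effect sizes for your own batch. The evidence is limited and establishes neither equal potency nor complete loss of ventral cells.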